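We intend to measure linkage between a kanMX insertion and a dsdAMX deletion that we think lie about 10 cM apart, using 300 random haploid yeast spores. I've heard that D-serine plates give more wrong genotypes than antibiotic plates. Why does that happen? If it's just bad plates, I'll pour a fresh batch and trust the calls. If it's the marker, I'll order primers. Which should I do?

Nobody has established why. The marker might be harder to score, or the trouble might lie with particular plates or one deletion construct. The estimate of one error in ten, possibly one in five, comes from a single cross with dsdAMX at MSG5 in a BY4741/2-derived background. Fresh plates are therefore not a demonstrated cure, and you should order the primers.

Linkage is sensitive to miscalls. With random, symmetric errors at rate e, a true recombination fraction r appears as r + e(1 − 2r). A 10% error rate would turn 0.10 into 0.18, while the parents and the 1:1 ratio could look perfect.

Begin by testing both alleles in the parents, 20 D-serine-positive spores and 20 negative ones, including apparent recombinants and nonrecombinants. A confirmed mismatch calls for typing every spore and reviewing the medium. Even a clean sample only limits errors to about 7.5%, which is too near the fraction you are measuring. So plan to type all 300, trying three-primer colony PCR first, and calculate linkage from the resolved molecular calls.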